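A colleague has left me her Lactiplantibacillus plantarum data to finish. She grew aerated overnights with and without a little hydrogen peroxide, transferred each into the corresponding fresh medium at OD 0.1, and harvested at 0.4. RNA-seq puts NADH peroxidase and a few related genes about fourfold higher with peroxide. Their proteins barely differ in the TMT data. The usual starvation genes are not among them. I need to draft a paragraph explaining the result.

First I need to know how much of the harvest was already there at transfer. That is f = 0.1/0.4 = 0.25, or two doublings. Messages turn over within minutes, but stable enzymes from the overnight will still be present.

Could the untreated overnight have been rich in peroxidase? This organism can generate peroxide in aerated stationary cultures, so it could. The treated one might have cleared its dose and wound its defenses down. My control could thus have started with more enzyme than the treated culture, despite her matched media. The missing starvation genes do not reassure me, since a metabolite can induce its own specific targets.

Next I will check whether the effect could be large enough. The expected treated-to-control protein ratio is [fT + (1 − f)r] / [fC + (1 − f)], with r the mRNA ratio, taken as constant, and T and C the treated and control inoculum levels relative to steadily growing controls. Trying r = 4, T = 3 and C = 12 gives 3.75/3.75. The induction would vanish entirely.

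Those inoculum values are guesses, so my priority is to measure the proteins in each overnight separately against an exponential reference. Stationary RNA from both media would be second best.

I will also inspect abundances, expecting strong protein signals on both sides despite little control mRNA. Because TMT compresses ratios, I will standardize the RNA and protein log ratios separately before comparing them.

Then I will arrange a longer run, preferably from exponential precultures. The control's surplus drops below 10% after log2[(C − 1)/0.1] doublings, about seven for my guess. Protein ratios should move toward RNA ratios. If they do not, or the proteins are short-lived, or the measured inocula leave the gap unexplained, I will favor post-transcriptional regulation.

My case is only circumstantial, so the draft will read: "Transcripts were induced without a detectable protein difference after two doublings. Carryover from the inocula is a plausible cause."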